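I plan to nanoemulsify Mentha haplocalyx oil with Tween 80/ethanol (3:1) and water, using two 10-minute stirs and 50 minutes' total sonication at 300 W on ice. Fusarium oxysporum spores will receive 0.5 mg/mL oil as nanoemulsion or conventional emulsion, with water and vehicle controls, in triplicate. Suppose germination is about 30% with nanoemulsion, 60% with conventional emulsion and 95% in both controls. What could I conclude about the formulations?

Your vehicle control germinates as well as the water control, so carrier toxicity is not a plausible explanation, provided it matches the Tween and ethanol in the nanoemulsion. Relative to those controls, inhibition is about 68% with the nanoemulsion and 37% with the conventional emulsion.

I would consider whether 50 minutes of sonication changes the oil dose, since mint oil is volatile. Ice should limit the loss, and any loss from the nanoemulsion would understate its advantage. To create your result, the conventional preparation would have to lose substantially more oil, or sonication would have to generate a potent new inhibitor. Neither seems likely with cooling and similar capped storage, although GC of the finished preparations would check both content and composition.

The formulations may also differ in surfactant content as well as droplet size. Tween could help oil reach the spores without being inhibitory alone, and a coarse emulsion may separate during the assay. These effects could be appreciable, but they are real differences in formulation performance and only limit what you can say about mechanism.

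You could conclude that both formulations inhibit germination and that, at a nominal 0.5 mg/mL, the nanoemulsion is more effective, leaving about half as many spores germinated at the time scored. Better dispersion and delivery is the likeliest explanation. You would need a dose series to quote a potency ratio, and washing and replating to distinguish killing from delayed germination.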